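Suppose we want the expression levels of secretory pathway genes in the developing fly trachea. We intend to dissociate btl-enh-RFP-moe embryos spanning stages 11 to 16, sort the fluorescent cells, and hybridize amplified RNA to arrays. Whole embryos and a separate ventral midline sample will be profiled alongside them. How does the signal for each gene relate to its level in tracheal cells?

RNA in a tube adds up across its sources. For any gene,

S = aT + bM + cO,

where T, M and O are its levels in trachea, midline and other tissues, and a, b and c are their shares of the RNA. A midline control addresses bM alone. Recovering T therefore requires cO to be negligible.

With this reporter it is not. Other tissues' transcripts remain common, and trachealess gains only about twofold.

Now take a marker exclusive to one tissue. If its expression stays constant, its sorted-to-unsorted ratio equals that tissue's RNA share after sorting divided by its share before. This reveals persistence, but not the route into the tube.

The procedure follows. Run small replicate sorts, gated against reporter-free cells, and obtain qPCR ratios for trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Every denominator must be readily measurable. Require high tracheal ratios and, midline excepted, ratios near zero elsewhere.

Otherwise, try a more specific label, stricter gating and clump rejection. Their effect on c is unknown, so measure again. Apply the midline control only once the ratios pass.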